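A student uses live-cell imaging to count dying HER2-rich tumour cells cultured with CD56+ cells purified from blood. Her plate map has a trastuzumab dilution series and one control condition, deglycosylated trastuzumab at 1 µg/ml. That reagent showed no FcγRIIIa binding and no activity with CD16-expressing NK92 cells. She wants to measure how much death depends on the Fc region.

**Do the earlier tests guarantee an inactive control?**

No. Primary cells are much more sensitive, whatever instrument records death. Deglycosylated trastuzumab can produce about 40% of the parent's killing at her dose, with a curve displaced roughly 200-fold.

**What would subtracting it do?**

It could understate high-dose Fc-dependent killing and turn low-dose values negative.

**How should she change the plate?**

She should titrate both antibodies identically for each donor, add effector-plus-target wells without antibody, and subtract those from both curves. The control counts as silent only where it matches those wells.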